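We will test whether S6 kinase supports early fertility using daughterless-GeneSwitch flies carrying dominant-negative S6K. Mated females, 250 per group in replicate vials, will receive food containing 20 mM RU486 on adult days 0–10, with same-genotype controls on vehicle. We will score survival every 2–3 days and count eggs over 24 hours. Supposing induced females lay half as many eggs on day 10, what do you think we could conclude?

GeneSwitch is a GAL4 fusion containing a progesterone receptor ligand-binding domain, and it activates a UAS transgene when RU486 binds. Comparing flies of one genotype with and without inducer controls well for genetic background. However, the treated flies receive two things the controls lack, the transgene product and the drug itself.

Could the drug alone account for a halving of egg output? Here it could. Usual food concentrations are roughly 10–500 µM, with 200 µM a common choice. The proposed 20 mM is 100 times that, or about 8.6 g per litre, far above its solubility in water. Such food may well deter feeding or be toxic, and egg production falls quickly when females eat less. Even at ordinary doses, RU486 can reduce egg laying and alter lifespan in mated females. The expected bias therefore runs in the same direction as the proposed S6K effect, and eggs are counted after ten days of continuous exposure. Using 250 females improves precision without separating these causes, and normal survival would not exclude reduced feeding or egg production.

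We could conclude only that the RU486 treatment halved day-10 egg laying in this genotype. A role for S6K is biologically plausible, given that it links nutrition to growth, but this comparison could not establish it.

First check whether 20 mM refers to the stock solution, and use about 200 µM or the lowest effective dose in the food. Then add background-matched females carrying the driver without the S6K transgene, with and without RU486, keeping vehicle and mating conditions identical. Confirm induction, measure feeding, and count eggs per living female on several days, treating the vial as the replicate. A significantly larger drug-induced fall in the dominant-negative S6K flies than in the driver controls would support the claim that S6K sustains early fertility.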